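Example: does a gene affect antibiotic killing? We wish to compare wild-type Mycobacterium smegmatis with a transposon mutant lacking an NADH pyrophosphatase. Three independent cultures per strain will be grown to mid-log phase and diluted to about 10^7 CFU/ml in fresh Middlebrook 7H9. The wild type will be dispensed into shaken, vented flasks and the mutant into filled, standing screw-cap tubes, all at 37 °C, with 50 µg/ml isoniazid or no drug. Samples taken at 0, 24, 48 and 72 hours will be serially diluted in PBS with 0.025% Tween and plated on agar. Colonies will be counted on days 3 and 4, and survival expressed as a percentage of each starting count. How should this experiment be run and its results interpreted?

Isoniazid is a prodrug that is activated by KatG and blocks mycolic acid synthesis, so it kills actively growing mycobacteria most effectively. M. smegmatis needs oxygen to grow. A shaken, vented flask stays aerated, whereas a filled, standing tube at 10^7 CFU/ml will probably become oxygen-limited within hours, early in a 72-hour experiment. Growth then slows and the cells become much more tolerant of isoniazid.

Could the vessels alone therefore create a survival difference? They could, and potentially by orders of magnitude. Every mutant culture receives the protective condition, so the mutant may appear tolerant even if the gene has no effect, or a real hypersensitivity may be concealed. Replication only repeats this bias. The drug-free controls would reveal poorer growth in the tubes, but cannot correct the killing curves.

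Run both strains in identical vented flasks, with the same fill volume, shaking speed, medium and starting density. Include Tween in the growth medium to limit clumping, and add a complemented mutant. Keep the three independent cultures, drug-free controls and sampling times, and recheck plates for late colonies. Compare log survival relative to each starting count, remembering that late regrowth may reflect resistant mutants.

Under matched conditions, a reproducible difference that complementation reverses would show that the gene affects isoniazid killing. Results from the original arrangement could not be attributed to the gene.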